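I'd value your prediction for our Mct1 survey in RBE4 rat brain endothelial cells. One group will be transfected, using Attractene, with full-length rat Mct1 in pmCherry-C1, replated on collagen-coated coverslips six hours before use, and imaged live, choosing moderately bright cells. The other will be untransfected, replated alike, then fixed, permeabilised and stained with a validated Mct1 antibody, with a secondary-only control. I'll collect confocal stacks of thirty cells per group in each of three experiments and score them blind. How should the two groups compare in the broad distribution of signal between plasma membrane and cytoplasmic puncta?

Fluorescent tagging works best on proteins that tolerate an added domain and can still find their partners when overexpressed, so those are the properties to check in Mct1. Your vector puts mCherry on the N-terminus, which is cytoplasmic, and Mct1 has no cleavable signal peptide for it to obstruct. The tag could still alter sorting, but to change a broad comparison it would have to strand much of the protein inside the cell or create a punctate pool that native Mct1 lacks. That seems unlikely, since Mct1 generally tolerates terminal tags and the native protein also traffics through endosomes. Your antibody group tests this directly.

Mct1 also needs basigin to reach the surface, and excess transporter can be held in the endoplasmic reticulum. RBE4 cells already deliver their own Mct1 to the membrane, so they have the right partner, and choosing moderately bright cells limits the demand on it. I would expect reticular retention mainly in the brightest cells, which you are excluding.

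Finally, mCherry resists acid and proteolysis, so it can linger in lysosomes after the antibody's epitope has been destroyed. That could make some live puncta brighter or more numerous, but it is unlikely to overwhelm the surface signal in a transient transfection at moderate expression.

I expect the two groups to look broadly alike, with clear plasma membrane signal, most evident at cell edges, together with cytoplasmic puncta that are often concentrated near the nucleus. The secondary-only control should show little of either. The mCherry cells may have somewhat more prominent puncta, and fixation and permeabilisation may shift the exact ratio, but the overall distribution should agree.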